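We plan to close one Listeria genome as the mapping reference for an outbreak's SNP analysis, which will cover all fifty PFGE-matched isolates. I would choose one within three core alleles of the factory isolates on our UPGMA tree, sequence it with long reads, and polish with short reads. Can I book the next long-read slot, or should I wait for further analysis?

Long-read errors are the obvious worry, but your polishing addresses them.

You are selecting by raw distance among near-identical isolates. Because a lineage can reach unconnected producers, an outsider may sit closer to outbreak members than they sit to each other, and UPGMA may place it among them. Your choice could indeed be such an isolate.

That does harm when the cluster is taken as the case list. Yours only supplies a reference, which needs to be similar enough for reads to map well. An isolate three alleles away meets that need whichever factory it came from, and all fifty isolates enter the SNP analysis regardless.

Book the next slot. Pick the candidate from your existing tree that gives the best high-molecular-weight DNA, close and polish its genome, and map everything to it as planned.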